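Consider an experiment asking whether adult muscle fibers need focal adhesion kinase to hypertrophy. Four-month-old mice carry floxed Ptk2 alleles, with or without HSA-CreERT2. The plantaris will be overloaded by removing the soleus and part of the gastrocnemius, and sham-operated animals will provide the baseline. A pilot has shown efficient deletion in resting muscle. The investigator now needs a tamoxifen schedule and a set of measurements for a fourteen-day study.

The customary schedule continues tamoxifen after surgery so that fusing satellite cells cannot resupply the gene. Its weakness is that the HSA promoter also becomes active in differentiating progenitors, which may lose the gene before they fuse. A fusion defect can remove more than half of the growth, weaken Akt signaling and protein synthesis, and promote fibrosis, all of which could be wrongly blamed on existing fibers. The driver should therefore be induced only while satellite cells are quiescent.

1. Inject tamoxifen daily on days −18 to −14, with surgery on day 0. The two-week gap is precautionary, and a stable protein may take longer to decay.
2. Withhold tamoxifen from surgery to harvest. This step matters most.
3. Verify the knockout in unoperated muscle. After overload, progenitors, added nuclei and infiltrating cells can all supply Ptk2 RNA even though Cre worked.
4. Quantify Ptk2 RNA inside fibers by in situ hybridization. Most fibers acquire a progenitor within two weeks, far more than BrdU in single sections suggests. Estimate the unrecombined share of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle. If re-expression is substantial, normal growth is inconclusive.
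5. Sort myogenic cells, including differentiating ones, on days 3–7 and assay recombination. Extend the washout if any is tamoxifen-dependent.
6. Score growth as fiber cross-sectional area, because muscles can gain weight without larger fibers. Stain new fibers for embryonic myosin near day 7, as little remains by day 14.

Where incoming nuclei could hide a phenotype, add a separate, continuously dosed group and treat it as a knockout in both fibers and differentiating progenitors. A Pax7-CreERT2 cohort helps distinguish their roles. The case for progenitor deletion is indirect and findings vary between laboratories, so use step 5 to check it in your own animals.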